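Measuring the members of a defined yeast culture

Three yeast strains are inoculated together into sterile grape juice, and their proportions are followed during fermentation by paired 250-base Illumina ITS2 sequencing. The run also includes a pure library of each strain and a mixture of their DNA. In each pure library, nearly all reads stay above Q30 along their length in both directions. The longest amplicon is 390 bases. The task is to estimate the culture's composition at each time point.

ITS2 reads from certain fungi can lose quality abruptly in mid-read, causing filtering and merging to remove those fungi selectively. Where that is possible, reads should be trimmed individually before filtering, for example with Trimmomatic's SLIDINGWINDOW:5:20. Clean profiles from mixed samples cannot exclude the problem, because a rare member contributes too few reads to alter the plot.

Here, however, every member is known, and each has produced good reads by itself on the same run. There are no collapsed tails to remove, so the ordinary DADA2 workflow is appropriate.

1. Remove the primers, along with any read-through at the far end of short amplicons. Look over the forward and reverse quality plots for the fermentation samples as a matter of routine.
2. Call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Fixed-length truncation is switched off because ITS2 length differs among species.
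3. Estimate forward and reverse error rates from the filtered reads, and denoise each direction.
4. Merge the pairs. With the default minimum overlap of 12 bases, the longest amplicon requires mates totaling 402 bases. Reads of roughly 230 bases each after primer removal meet this comfortably.
5. Remove chimeras, and match the remaining variants to those in the pure libraries. Add together variants belonging to the same strain.
6. Tabulate the fraction of raw pairs surviving each stage, and examine any sample that loses far more than its neighbors.
7. Divide each yeast's count by the sample total, and plot these proportions against time.

The DNA mixture serves as the usual positive control. All three yeasts should appear, although differences in genome size and ITS copy number prevent an exact match to the masses combined. The results should accordingly be reported as shares of ITS2 reads, which need not equal shares of cells.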